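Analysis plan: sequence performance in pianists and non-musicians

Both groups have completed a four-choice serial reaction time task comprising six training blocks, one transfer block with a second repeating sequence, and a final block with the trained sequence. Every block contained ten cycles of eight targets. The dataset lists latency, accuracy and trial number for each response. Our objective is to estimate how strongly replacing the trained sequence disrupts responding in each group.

Median correct latencies will be plotted by cycle. Whole-block contrasts probably underestimate disruption, because adaptation begins within two or three cycles and readjustment elevates the return baseline.

The primary outcome, initial cost, will be the median of transfer cycles 1–2 minus that of final training cycles 9–10. Adaptation will be transfer cycles 1–2 minus 9–10, less the corresponding training difference. Recovery will be reported separately, with return cycles 1–3 excluded from baselines. As these windows are unvalidated, whole-block costs will also be reported, and preferred if transfer curves are flat.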